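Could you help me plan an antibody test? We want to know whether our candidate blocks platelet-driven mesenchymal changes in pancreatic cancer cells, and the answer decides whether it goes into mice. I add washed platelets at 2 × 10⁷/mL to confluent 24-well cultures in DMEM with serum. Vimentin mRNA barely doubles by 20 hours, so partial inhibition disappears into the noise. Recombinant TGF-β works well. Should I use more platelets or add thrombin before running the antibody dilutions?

Try adjusting the free calcium first. DMEM has about 1.8 mM, which may let your platelets activate before they touch a cancer cell and shrink the effect you hope to block. Extra platelets would face the same conditions, and thrombin would bypass tumor-triggered activation, possibly the very step your antibody inhibits.

1. Leave your washed platelets on the bench at 2–4 × 10⁸/mL in PBS plus 1% BSA and 0.2% disodium citrate. Feed each well about 220 µL of fresh medium, keeping the serum.

2. Lay out six EGTA concentrations: 0, 1, 1.5, 2, 2.5 and 3.5 mM. Assign platelet, buffer and 20 ng/mL TGF-β wells to each.

3. Add the EGTA right before your usual platelet dose. Multiply the desired concentration by the final volume and divide by the stock concentration. For example, 2 mM in 240 µL takes 4.8 µL of 100 mM stock. Pipette carefully, because a dose near the calcium concentration can help, but one above 3 mM can leave almost no response.

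4. Rinse away the platelets and collect RNA at 18–20 hours.

5. Pick the concentration giving the most platelet-induced vimentin with normal attachment and no shift in the buffer or TGF-β wells. Treat 2 mM as a first guess, since it rests on little evidence and early activation is only inferred. Your zero wells will show whether you gained anything.

6. If induction stays small, check whether vimentin is already high in untreated cells. Don't insist on losing E-cadherin, which can persist.

7. Run the antibody dilutions and isotype control at your chosen concentration. Include cells pretreated for 30 minutes with 5 µM SB431542 to see whether the signal depends on TGF-β.

8. To confirm by protein, add two volumes of fresh medium at 24 hours and harvest on day three.

If your antibody targets calcium-dependent aggregation or cell junctions, EGTA could distort its apparent effect, so get independent confirmation before committing mice.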